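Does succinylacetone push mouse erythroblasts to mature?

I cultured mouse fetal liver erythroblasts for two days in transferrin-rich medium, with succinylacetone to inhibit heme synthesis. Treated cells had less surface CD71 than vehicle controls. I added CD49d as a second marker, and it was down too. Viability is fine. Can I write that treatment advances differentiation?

Not yet. Disturbed heme and iron metabolism may lower both markers even in less mature cells, so CD49d provides no independent confirmation. Let blinded May-Grünwald-Giemsa cytospins set the direction, judging size and nuclear condensation. Then attempt rescue with hemin and restage; 5-aminolevulinic acid enters upstream of your block. If treated cells lag, control later assays with vehicle cultures harvested early enough to look no more mature, without sorting on these markers. The evidence is limited and comes from human cells, so your slides must settle the matter for mouse.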